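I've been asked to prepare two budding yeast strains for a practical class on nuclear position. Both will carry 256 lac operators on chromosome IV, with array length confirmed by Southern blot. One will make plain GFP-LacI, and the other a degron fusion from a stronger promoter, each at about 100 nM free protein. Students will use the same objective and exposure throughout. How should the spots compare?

Anyone would wonder about the repeats recombining away, but the blot will cover that.

What bothers me is that the two pools are equal in size and unequal in lifetime. Concentration sets how quickly empty sites fill. It doesn't tell me how quickly full ones empty, and for something that grips tightly, being destroyed on the spot could be the main way of leaving.

So my arrays should gain LacI at similar rates, while the degron strain probably loses it much faster. I expect its spots to be barely visible, perhaps fifteen times dimmer. The students might decide that those cells had no array. I can't derive that factor from a half-life, particularly as the degron might also disturb binding directly.

I mustn't treat equal background as equal occupancy when degradation may be adding to the off-rate. I'll propose stable GFP-LacI in both strains, with a weak promoter to keep the haze down. Before the class, I'll image a spread of expression levels with identical settings, plot spot intensity against the nuclear signal around it, and pick the lowest expression close to where the curve flattens.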